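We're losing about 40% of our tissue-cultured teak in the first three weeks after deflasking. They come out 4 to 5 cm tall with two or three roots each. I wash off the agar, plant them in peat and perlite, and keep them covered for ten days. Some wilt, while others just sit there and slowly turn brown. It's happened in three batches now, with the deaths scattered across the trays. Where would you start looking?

I would start with the roots and how wet the mix stays. Teak dislikes waterlogging, and roots formed in agar often stall in wet peat under a cover, which could explain both the wilting and the slow browning. Scattered deaths suggest differences between plantlets more than a bad spot on the bench.

Tip out ten failing plants and five healthy ones, rinse them and slit the stem bases. Then check these causes in order.

1. Brown roots with no new white tips in soggy mix suggest poor aeration. Use at least half perlite or coarse sand at about pH 6 to 6.5, raise the trays to drain, and water only as the surface dries. Check the pH, since unlimed peat is too acidic for teak.
2. Roots that arise from callus and detach easily are poorly connected to the stem. Reduce the rooting auxin, or give a short IBA pulse followed by hormone-free medium, and pot when roots are 1 to 2 cm long.
3. Wilting despite sound roots, especially just after day ten, means the leaves cannot yet control water loss. Loosen vessel lids for three to five days before deflasking, then open the covers gradually from the end of week one to week four. Aim for 25 to 30°C under 50 to 70% shade.
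4. Soft, dark collars suggest damping off, although that usually spreads in patches. Use clean trays and pasteurised mix, and have the pathogen identified before choosing a fungicide.

Split the next batch four ways, with about 30 plants each on your current method, the airier mix, gradual uncovering and both changes. Tag any with callused bases or glassy leaves and record deaths twice weekly. If the tagged plants die regardless of treatment, the fix belongs in the lab. Hold off feeding until new growth appears, then use quarter strength.

If losses stay high, skip rooting in agar. Teak microshoots root well as cuttings in clean sand under mist or fog, with a quick dip in about 1,000 mg/L IBA if needed.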